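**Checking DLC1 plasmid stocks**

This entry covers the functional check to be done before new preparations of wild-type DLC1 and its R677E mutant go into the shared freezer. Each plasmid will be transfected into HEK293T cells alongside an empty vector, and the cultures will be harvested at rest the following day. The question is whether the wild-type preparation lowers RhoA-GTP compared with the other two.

Use the ordinary rhotekin pull-down. Lysates miss the effect of overexpressed DLC1 in HUVECs, where showing its block of the basal thrombin response calls for live TIRF imaging. This check uses resting HEK293T cells, in which the pull-down does detect the fall in RhoA-GTP.

1. Seed equal numbers of cells and transfect equal amounts of each plasmid. Keep density and medium the same across dishes, because both influence Rho activity.

2. Reserve an extra control dish for loading lysate with GTPγS or GDP according to the kit instructions. These samples show whether the beads distinguish active from inactive RhoA.

3. Place the dishes on ice, rinse with cold buffer and lyse in cold, magnesium-containing lysis buffer with protease inhibitors. Work quickly, since RhoA continues to hydrolyse GTP after lysis.

4. Clear the lysates briefly in a chilled centrifuge, equalize protein concentrations and save some of each as input. The input lets you separate a change in activity from a change in abundance.

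5. Rotate equal amounts of lysate with rhotekin beads at 4 °C for the time the supplier specifies. Wash all tubes alike, so that handling does not create differences in recovery.

6. Elute in sample buffer and blot bound and input fractions for RhoA. Probe the inputs for DLC1 too, because the mutant is informative only if it is expressed about as well as the wild type.

7. Divide bound RhoA by input RhoA using unsaturated exposures, and express each ratio relative to empty vector. Repeat with independent transfections to distinguish a consistent decrease from blot variation.

8. Compare the constructs. R677E lacks GAP activity, so it shows whether the decrease depends on catalysis. If wild-type DLC1 consistently lowers the ratio and the mutant does not, release both stocks to the freezer.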